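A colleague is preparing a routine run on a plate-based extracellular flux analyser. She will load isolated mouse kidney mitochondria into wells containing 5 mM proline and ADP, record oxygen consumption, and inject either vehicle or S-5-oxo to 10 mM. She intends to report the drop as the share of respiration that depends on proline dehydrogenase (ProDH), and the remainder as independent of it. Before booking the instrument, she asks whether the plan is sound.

The detail that stands out is the pairing of kidney with S-5-oxo. In isolated mouse mitochondria on 5 mM proline, this dose inhibits liver respiration but does not detectably inhibit kidney respiration, for reasons that remain unknown. Kidney does use ProDH, so her subtraction would assign ProDH-driven respiration to something else. She needs tetrahydro-2-furoic acid (THFA), which inhibits in both tissues.

1. Run the plate at 37 °C with 5 mM proline and 2 mM ADP. Exclude glutamate plus malate, since they mask the response to proline, and exclude succinate, since it is synergistic with proline.
2. Inject THFA at increasing doses up to 10 mM, with matching vehicle wells.
3. Treat separate succinate-only wells identically. A decline there warns of nonspecific respiratory inhibition.
4. If proline respiration holds steady, assay ProDH with and without inhibitor. Incubate 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C.
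5. Stop with 10% trichloroacetic acid at half the final volume and fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol at one-tenth the final volume. After 30 minutes, read at 440 nm against a blank lacking proline. She should expect 10 mM THFA to remove most of the activity.
6. Accept unchanged respiration as evidence against ProDH only if the enzyme is almost fully blocked under the conditions in the wells. The colour assay uses a different temperature and proline concentration, so its result does not transfer automatically.

The plan is not sound as written. She should keep the analyser, load its ports with THFA and add the succinate wells.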